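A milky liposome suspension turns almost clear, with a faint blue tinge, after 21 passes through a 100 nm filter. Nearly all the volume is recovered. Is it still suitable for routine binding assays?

Yes, that is how a well-extruded suspension should look. Large multilamellar vesicles scatter light strongly and appear milky, while vesicles near 100 nm scatter much less and favor blue wavelengths. The clearing reflects that change in size, and recovering nearly all the volume tells you the extruder didn't leak appreciably.

For the binding assays:

- Use the nominal lipid concentration for routine comparisons. If you need an accurate affinity, a phosphate assay will account for the small amount left in the extruder.
- Count roughly half the lipid as accessible, since protein added from outside sees only the outer leaflet.
- Match the assay buffer's osmolarity to the solution inside the vesicles, so they don't shrink or swell.
- Store them at 4 °C and use them within a few days, ideally within a day or two if they contain phosphoinositides. Avoid freezing, which changes the size distribution.

If your readout is cosedimentation, bear in mind that buffer-filled 100 nm vesicles can pellet incompletely, so flotation or sucrose-loaded vesicles work better. For fluorescence readouts, include a liposome-only blank at each lipid concentration to subtract the remaining scatter.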